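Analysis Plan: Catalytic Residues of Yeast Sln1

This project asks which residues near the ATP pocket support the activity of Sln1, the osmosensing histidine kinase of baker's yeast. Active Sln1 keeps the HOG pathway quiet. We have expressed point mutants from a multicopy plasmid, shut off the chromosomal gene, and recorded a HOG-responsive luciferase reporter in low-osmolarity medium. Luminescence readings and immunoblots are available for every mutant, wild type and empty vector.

Multicopy expression may supply far more kinase than is needed to keep this reporter dark. Even at native levels, a severely weakened enzyme might suffice. We will therefore classify no residue as unimportant from luminescence and blots, however reproducible they are.

We will purify cytoplasmic fragments, beginning with mutants that repress normally. Because Sln1 has its own receiver domain, all fragments, including the reference, will carry alanine at the accepting aspartate to prevent onward transfer. A fragment also lacking the accepting histidine will serve as the negative control.

Equal amounts will be labeled with [γ-32P]ATP in at least three time courses within the reference's linear range. After SDS-PAGE, we will normalize background-subtracted label to Coomassie staining and divide each slope by the reference slope.

Our arbitrary cutoff will be 0.5, provided it falls outside the variation among reference preparations. Residues scoring below it will count as important even with full repression, subject to a size-exclusion check for aggregation. Only normal results in both assays will justify "unimportant under these conditions." Confidence intervals crossing the cutoff will be reported as unresolved.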